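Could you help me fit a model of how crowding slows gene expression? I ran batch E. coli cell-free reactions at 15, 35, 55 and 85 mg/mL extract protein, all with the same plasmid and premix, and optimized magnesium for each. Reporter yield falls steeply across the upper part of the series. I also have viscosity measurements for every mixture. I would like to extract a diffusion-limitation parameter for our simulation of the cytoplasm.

Hold off on fitting, because your fixed premix may explain much of that decline. The optimal nucleoside triphosphate (NTP) concentration rises with extract, and tuning magnesium cannot substitute for it. Repeat each extract level at one, two and three times your usual NTPs, going higher if yield keeps climbing, then retune magnesium. Expect dense reactions to recover much of their loss, while extra NTPs may inhibit dilute ones. Fit the best yield at each level. Otherwise, your parameter will attribute a correctable recipe problem to diffusion. Even the remaining decline may have other causes.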